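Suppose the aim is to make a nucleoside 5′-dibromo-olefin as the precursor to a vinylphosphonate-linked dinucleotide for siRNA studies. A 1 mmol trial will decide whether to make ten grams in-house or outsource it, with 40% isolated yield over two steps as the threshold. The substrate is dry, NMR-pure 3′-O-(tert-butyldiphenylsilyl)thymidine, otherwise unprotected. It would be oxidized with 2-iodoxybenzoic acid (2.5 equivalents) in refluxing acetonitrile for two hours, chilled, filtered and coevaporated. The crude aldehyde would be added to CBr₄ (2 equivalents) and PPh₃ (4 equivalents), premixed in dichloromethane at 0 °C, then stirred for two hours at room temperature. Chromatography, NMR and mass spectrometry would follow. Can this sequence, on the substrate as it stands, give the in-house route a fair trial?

The obvious thing to wonder about is the free thymine N3–H, since it could protonate the ylide. But two equivalents of CBr₄ and four of phosphine give nominally two of ylide, so even losing one to the imide leaves enough, and this ylide is only weakly basic. The accompanying Ph₃PBr₂ could activate a thymine carbonyl, but that usually takes added base or heat, whereas olefination of an aldehyde should be fast even in the cold. I don't see a case for adding protection steps.

What about the oxidation? Excess IBX at reflux might take some aldehyde to the acid, but that goes mainly through the hydrate, and we have dry substrate in acetonitrile. Thymine is fairly resistant to oxidation, and TBDPS tolerates this mild acidity. IBX and its reduced form are poorly soluble in the cold, so chilling and filtering should remove them before they can consume much phosphine.

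Then there's the aldehyde itself, which could hydrate, epimerize at C4′ or eliminate the 3′-silyloxy group. Coevaporation addresses the water, and using it crude avoids silica. Epimerization and elimination mainly need base, and there's no amine or strong base here. Premixing also means the aldehyde meets a reagent that is ready to trap it. Adventitious HBr is a lesser threat to TBDPS and a pyrimidine glycoside than it would be to a trityl group or a purine.

Could isolation give us a false failure? The threshold means about 63% per step, or roughly 250 mg of product, which is easy to weigh and characterize. There will be around a gram of phosphine oxide, but the silylated product should be less polar, and NMR would reveal any carryover inflating the yield.

So yes, this is a fair trial. I'd run it as written on the substrate as it stands and let the 40% threshold decide.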